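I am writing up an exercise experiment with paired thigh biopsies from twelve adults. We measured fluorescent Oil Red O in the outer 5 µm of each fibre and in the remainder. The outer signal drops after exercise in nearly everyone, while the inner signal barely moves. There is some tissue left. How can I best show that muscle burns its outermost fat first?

The natural first move is to run a paired test in each zone and present the consistent outer drop as selective fuel use. However, Oil Red O can produce that picture when fat is lost throughout the fibre. It overrepresents the edge and can miss interior droplets, and because all your sections share the dye, a small P value offers no protection.

Spend the remaining tissue on BODIPY 493/503. Put each person's biopsies on one slide, fix, label laminin and fibre type, and stain for 20 minutes in the dark. Image within about a day. Holding thresholds constant, compute 100 × stained area / zone area with both 2 µm and 5 µm borders, then test the zone-by-time interaction.

Similar losses in both zones would undercut your interpretation, whereas a larger outer loss would support it. The dyes have been compared only sparingly, so electron microscopy is a valuable further check. Until you have confirmation, write that outer staining decreased and that interior depletion may have gone undetected.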